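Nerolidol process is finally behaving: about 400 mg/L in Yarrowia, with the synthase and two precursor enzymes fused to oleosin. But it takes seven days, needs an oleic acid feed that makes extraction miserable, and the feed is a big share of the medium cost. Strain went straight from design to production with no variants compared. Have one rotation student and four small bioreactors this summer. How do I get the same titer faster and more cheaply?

My best bet is glucose fed-batch with a solvent overlay and no oleate. Nerolidol partitions readily into an overlay, so you may not need enlarged droplets, or even the oleosin fusions.

1. In weeks 1 to 3, test the current strain in triplicate flasks on glucose, glycerol and your oleate medium, each with and without 10% dodecane. Measure pellet, broth and overlay daily. If titer plateaus early, simply harvest sooner. Check the promoters first, because oleate-inducible ones such as POX2 will need swapping for TEF.
2. Meanwhile, build just three variants: all enzymes untagged, only the synthase anchored, and the current strain with an extra synthase copy. Prioritize the single anchor, since your three fusions may be competing for droplet surface, which could be why you need oleate. Co-anchoring doesn't always cost yield, so compare titer and synthase abundance against the current strain, with and without oleate. Add HMG1 overexpression if it's missing. Screen three transformants of each by week 6.
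3. In weeks 7 to 10, run your current process against the best candidate, two reactors each, then repeat with vessels swapped. Start at 28 to 30 °C, pH 5.5 and dissolved oxygen above 20%, with a fresh inoculum at OD 1. Feed once the initial 40 g/L glucose runs out, and chill the condensers.

If production really depends on droplets, induce them on glucose with nitrogen limitation (C/N around 60) or DGA1 overexpression, though both divert carbon into fat. Failing that, try one small, late oleate pulse.

Choose the winner on mg/L/day and cost per gram recovered.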